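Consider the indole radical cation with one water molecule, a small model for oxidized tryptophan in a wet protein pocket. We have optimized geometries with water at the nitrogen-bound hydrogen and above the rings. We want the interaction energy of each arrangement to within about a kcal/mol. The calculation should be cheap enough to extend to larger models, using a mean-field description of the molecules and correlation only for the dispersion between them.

The usual approach takes every term from one spin-pure determinant because the dispersion calculation requires one. Its flaw is that it imposes a requirement of one term on another, and that other term is the more sensitive to the choice.

1. Electrostatics, exchange repulsion and induction arise at the mean-field level. They are contained in ΔE_ref = E_ref(complex) − E_ref(cation) − E_ref(water), with all three evaluated in the complex's basis.

2. Dispersion arises from correlated electron motion on the two molecules. HFLD obtains it from local coupled-cluster theory and assumes that the remaining nondispersive correlation and triples roughly cancel. This gives ΔE_int ≈ ΔE_ref + E_disp.

3. E_disp needs restricted open-shell (ROHF) orbitals or quasi-restricted orbitals (QROs) derived from unrestricted Hartree–Fock (UHF). Its value barely depends on which is used, so we are free to choose ΔE_ref separately.

4. That choice rests on experience. UHF tends to be better by some tenths of a kcal/mol for aromatic radical cations with water, and comparable on average elsewhere. It allows spin polarization, which may explain the benefit, though neither the cause nor a general direction of error is established.

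5. MP2 adds a different, perturbative correlation term that can suffer badly with UHF. That term is absent from our sum, so MP2 cannot guide the choice.

The working expression is therefore:

ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO)

Two conditions remain. First, UHF must not be strongly spin contaminated. Inspect ⟨S²⟩ for both the cation and the complex, treating an excess near 0.2 over 0.75 as an approximate warning. If you find that, also form the ROHF and QRO totals.

Second, the assumed cancellation must hold. Check one geometry with DLPNO-CCSD(T) and a local energy decomposition. A large nondispersive term, typical of hemibonding, means that any reference may underbind by several kcal/mol, so use the full method.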